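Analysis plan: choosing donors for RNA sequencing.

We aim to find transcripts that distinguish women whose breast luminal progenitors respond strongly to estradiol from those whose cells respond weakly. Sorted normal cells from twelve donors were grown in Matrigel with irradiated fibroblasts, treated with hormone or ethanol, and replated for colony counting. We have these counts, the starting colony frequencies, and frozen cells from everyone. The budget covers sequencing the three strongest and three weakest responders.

The usual approach would rank donors by their existing estradiol-to-vehicle ratios, but those ratios have an inflated denominator. Fibroblasts by themselves can almost double progenitor frequency, compressing a twofold hormone response into a margin easily lost in counting noise. We could end up sequencing groups separated mainly by chance or by sensitivity to stroma. Selection will therefore rest on new gels without feeders.

1. Thaw cells, preculture for three days, sort, and measure starting colony frequency.
2. Set 50 µL of phenol red-free, growth factor-reduced Matrigel in each well of a 96-well plate. Add 50,000 progenitors alone, which should be dense enough to maintain them.
3. Establish for seven days in phenol red-free SF7 containing 100 µg/mL bovine pituitary extract.
4. Treat for seven days without extract, using vehicle, 10 nM estradiol, estradiol with 500 nM fulvestrant, and fulvestrant alone.
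5. Dissociate, record yield and viability, and run matching colony assays on feeders. Frequency equals colonies per epithelial cell plated.
6. Investigate any donor whose vehicle frequency greatly exceeds input, or whose gain survives fulvestrant.
7. Move spare established gels into phenol red-free medium with 5% charcoal-stripped serum for 48 hours. After a further 24 hours with estradiol or vehicle, assay PGR, GREB1, H19 and ESR1 together. Add treatment day seven if cells permit. PGR induction is usual but varies by laboratory, so nobody is dropped solely for flat PGR and TFF1.
8. Rank donors by the new estradiol-to-vehicle frequency ratios, and sequence the extremes only if they differ beyond replicate variation.

Support for this design is thin, other laboratories report mixed outcomes, and seeding density may explain some of the apparent masking. We will first check it in two donors, running every treatment with and without 200,000 feeders at constant epithelial density.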